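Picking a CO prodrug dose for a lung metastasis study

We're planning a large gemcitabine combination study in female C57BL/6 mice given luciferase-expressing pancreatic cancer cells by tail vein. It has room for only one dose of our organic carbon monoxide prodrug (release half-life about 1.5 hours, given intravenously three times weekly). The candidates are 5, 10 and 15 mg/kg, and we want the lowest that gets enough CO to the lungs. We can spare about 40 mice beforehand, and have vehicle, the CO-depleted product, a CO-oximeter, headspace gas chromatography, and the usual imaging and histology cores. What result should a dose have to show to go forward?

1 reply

The tempting criterion is a rise in carboxyhemoglobin, since your oximeter makes it easy. That would confirm release, but hemoglobin binds CO tightly, and the amount carried in blood does not tell you how much acts on tumor cells. All three doses could raise it in neat order while none affects metastasis.

Headspace measurement of lung tissue seems closer to your question. However, lung is full of blood, so trapped carboxyhemoglobin gives the same signal as CO in the tissue, and residual prodrug could keep releasing in the vial. Perfusion and careful handling would reduce those errors, but you would still have no established concentration that counts as enough. With a 1.5-hour half-life and dosing three times weekly, you would also be sampling a brief pulse whose effects may outlast it. Enough has to be defined by what happens to the tumors.

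That makes a small efficacy experiment the best use of the mice. The prodrug scaffold might suppress growth by itself, but your CO-depleted product covers that if matched to the highest dose. Imaging needs more thought, because luciferase requires oxygen and ATP, and CO could dim cells without reducing their number. Imaging just before a dose should largely avoid this, and histology gives an independent measure of burden.

I would randomize eight mice each to vehicle, depleted product and the three doses, using the main study's inoculum and schedule without gemcitabine. Take forward the lowest well-tolerated dose that roughly halves lung tumor burden against both controls on blinded histology, with imaging in agreement and higher doses doing at least about as well. Tail-vein models are noisy, so choose the higher of two doses if the lower is borderline. If none passes, you have no demonstrated active dose, although benefit only in combination remains possible. I am confident this is the right kind of criterion, but only moderately confident that eight per group will separate neighboring doses.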